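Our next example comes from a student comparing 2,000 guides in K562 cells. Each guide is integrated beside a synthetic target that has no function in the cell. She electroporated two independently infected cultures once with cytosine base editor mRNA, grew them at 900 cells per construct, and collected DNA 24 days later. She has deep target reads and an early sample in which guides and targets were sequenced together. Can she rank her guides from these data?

Divide edited reads by total reads for each guide and position, using the day 24 samples just as she planned. That harvest will serve.

When would so late a date worry us? It would if the cells made the editor constitutively. Any cost of editor activity would then act at every division, letting cells with little activity take over. In such cultures, editing can sink and replicates can separate from about the third week, so we would aim for days 10–17, confirm that they were stable, and pool them.

But look at what she delivered: one dose of mRNA. The message and its protein disappear within days. For most of those 24 days there was no editor to select against, and an edit in a functionless target costs the cell nothing. She has no reason to repeat the experiment with a series of harvests.

So she carries on normally. She keeps guides with at least 100 reads per sample, checks that the cultures agree, merges them, divides each edited fraction by the guide's correctly paired fraction, and ranks the guides.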